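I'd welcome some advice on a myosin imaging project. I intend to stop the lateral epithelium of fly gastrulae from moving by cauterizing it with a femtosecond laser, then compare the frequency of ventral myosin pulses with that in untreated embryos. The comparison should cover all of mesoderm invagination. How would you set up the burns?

Aim exactly where the epithelium touches the vitelline membrane, and refocus along each row to follow the egg's curve. Fly anchors placed there can hold for the whole invagination, whereas those 2–5 μm deeper resist and then come loose. That is working experience rather than a controlled comparison, but a roughly apical focus risks mixing held and freed tissue in your pulse counts. Check every anchor for detachment or tearing on kymographs sampled every 15–20 s. Calculate restrained pulse frequency from the intact period, and report later pulses separately.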